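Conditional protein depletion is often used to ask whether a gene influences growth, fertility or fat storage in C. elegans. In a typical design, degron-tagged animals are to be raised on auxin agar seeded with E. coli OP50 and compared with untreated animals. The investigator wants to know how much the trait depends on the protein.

The customary ethanol-dissolved auxins, IAA and NAA, can confound depletion with underfeeding. At about 4 mM, both support poorer lawns than NAA's water-dissolved potassium salt, K-NAA, probably owing to the ethanol, the acid form or both. Food-sensitive assays should therefore begin with 1 mM K-NAA, made with 4 mL of 250 mM aqueous stock per liter of agar. Phenotypes can nevertheless differ between K-NAA and IAA, and neither is uniformly better. Pilot both on the trait itself, with matched solvent and untagged controls, before accepting a weak or absent effect.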